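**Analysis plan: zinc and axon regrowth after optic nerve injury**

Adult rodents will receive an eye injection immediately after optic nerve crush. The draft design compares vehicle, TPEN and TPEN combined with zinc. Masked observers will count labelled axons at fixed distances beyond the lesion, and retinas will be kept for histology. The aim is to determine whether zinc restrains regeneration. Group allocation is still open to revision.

**Rationale.** Reversal by zinc will not be used to identify the metal. In aerated, zinc-free buffer, TPEN strips Cu(I) from a strong synthetic ligand as oxygen traps it in the Cu(II) complex, and zinc preloading prevents this over minutes. TPEN also lowers copper and manganese in copper-loaded fibroblasts. After optic nerve crush in mice, both TPEN and the membrane-permeant Cu(I)-selective chelator PSP-2 promote regeneration.

**Groups.** The first design will compare vehicle, TPEN, free PSP-2 and PSP-2 preloaded with equimolar Cu(I). Starting concentrations for injection will be those suited to mice: 100 µM TPEN and 50 µM of either PSP-2 form. The zinc combination will address only whether TPEN must be unoccupied to act.

**Metal measurements.** Before the full cohort is committed, retinal copper, zinc and manganese will be measured in a pilot by inductively coupled plasma mass spectrometry. Values will be interpreted as total metal, which does not resolve mobile pools.

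**Comparisons.** Axon counts for each free chelator will be compared with vehicle, and free PSP-2 will be compared with loaded PSP-2. The animal will be the unit of analysis.

**Survival.** Retinal ganglion cells will be counted in every group. In mice, fewer survive with loaded than with free PSP-2, while free PSP-2 resembles vehicle. Poor regrowth in the loaded group will therefore not count as a clean control result if survival is also reduced.

**Decision rules.** If free PSP-2 mimics TPEN and the loaded form is inactive and nontoxic, follow-up will focus on copper without excluding zinc. A negative PSP-2 result will be accepted only with confirmed copper loss. Zinc will be named only after copper and manganese have been checked and independent evidence, such as transporter manipulation, agrees. Otherwise, a zinc-reversible effect will be reported as probably metal-dependent.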